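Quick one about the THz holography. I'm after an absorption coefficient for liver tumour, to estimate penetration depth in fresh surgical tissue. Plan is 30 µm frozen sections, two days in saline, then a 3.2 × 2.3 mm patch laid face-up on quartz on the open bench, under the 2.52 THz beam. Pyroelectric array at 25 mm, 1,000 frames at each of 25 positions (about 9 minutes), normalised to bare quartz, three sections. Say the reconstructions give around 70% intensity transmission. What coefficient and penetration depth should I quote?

Let's start with the arithmetic. If we take 70% transmission through 30 µm, we get about 120 per centimetre, or an intensity penetration depth of 84 µm. But water absorbs at roughly 500 per centimetre at 2.52 THz, and fresh tumour is around three-quarters water. We would expect roughly 350 to 400 per centimetre and only 30 to 35% transmission.

Now let's follow the tissue. Freezing ruptures its membranes, and two days in saline leach solutes and change its swelling. That makes it an imperfect stand-in for fresh tissue, but it is still wet, so soaking is unlikely to explain a threefold shortfall.

Then we lay it in room air, holding less than 0.2 µL of water, equivalent to a film just over 20 µm deep. At a rough evaporation rate of a few micrometres per minute, it loses much or all of that during alignment and the nine-minute scan. It also shrinks, and each position records a different stage of drying. Our 70% is what we might expect from a largely dried section, and all three sections would share the error.

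So we should not quote 120 per centimetre or 84 µm for fresh tissue, as that probably overstates penetration about threefold. For planning, we can use roughly 400 per centimetre and 25 to 30 µm, labelled as a water-based estimate. To measure it, we should seal unsoaked tissue between quartz windows with known spacers, use two thicknesses to cancel interface losses, and check that transmission stays constant throughout recording.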